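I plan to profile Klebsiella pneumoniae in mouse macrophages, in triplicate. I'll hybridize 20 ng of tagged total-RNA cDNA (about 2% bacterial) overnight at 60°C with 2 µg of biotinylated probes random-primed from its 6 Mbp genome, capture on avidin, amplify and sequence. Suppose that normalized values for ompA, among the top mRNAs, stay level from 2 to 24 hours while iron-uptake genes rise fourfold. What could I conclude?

The obvious reading is that ompA holds steady while iron-uptake genes are induced. Probe saturation could undo that by capping capture of an abundant transcript and hiding a change. However, 2 µg spread over 6 Mbp supplies roughly 300 pg of probe per kilobase. Your bacterial cDNA totals about 400 pg, mostly ribosomal, leaving roughly 20 pg from mRNA. Even at 5% of that, ompA contributes about 1 pg, so its probes are in excess by a hundredfold or more. Saturation therefore cannot explain the flat profile. With consistent replicates, you can conclude that relative ompA expression is stable and iron-uptake transcripts rise about fourfold, consistent with iron limitation inside macrophages.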